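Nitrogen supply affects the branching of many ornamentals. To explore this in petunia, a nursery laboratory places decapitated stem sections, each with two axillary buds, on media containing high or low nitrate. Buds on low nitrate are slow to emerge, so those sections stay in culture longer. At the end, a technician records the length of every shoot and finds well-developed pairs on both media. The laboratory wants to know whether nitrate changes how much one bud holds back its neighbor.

Answering this requires the order in which the shoots grew. The usual score, the relative growth index (RGI), divides the longer shoot's length by the pair's total. A value near 0.5 results when buds grow together, but also when one dominates, stops, and lets the other draw level. That sequence can erase most of the index's range. Longer culture does not guarantee a comparable stage either, since starting time and growth duration can vary independently. Run the assay again as follows.

1. Record both lengths every day. Include single-node sections on each medium to see whether late starts or early stops happen without a rival.
2. Choose a rate that separates slow swelling from rapid outgrowth. Arabidopsis work uses about 2.5 mm per day, which needs checking against the petunia curves. Report the percentage of sections with an active bud, and calculate RGI only for those.
3. Before interpreting any score, draw each section's daily path on a graph of top versus bottom shoot length. This is the decisive step. Travel along the diagonal suggests weak competition, and travel along an axis shows dominance. An abrupt turn from an axis toward the diagonal marks sequential growth, consistent with strong inhibition and later release.
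4. Compare the proportions of these paths between media. Check on length-versus-time curves whether the second shoot began only as the first slowed.
5. Report the longest shoot's days to activation and peak growth rate separately from competition.
6. For sequential pairs, follow RGI through time, looking for a rise and then a fall. RGI taken before the leader stops is a useful supplement, though it is not a validated correction.

Sequential growth is known from particular Arabidopsis lines, even in short assays. Why the leader stops, and how often this happens in petunia, are unknown. If the paths show no handover, final RGI remains a useful summary.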